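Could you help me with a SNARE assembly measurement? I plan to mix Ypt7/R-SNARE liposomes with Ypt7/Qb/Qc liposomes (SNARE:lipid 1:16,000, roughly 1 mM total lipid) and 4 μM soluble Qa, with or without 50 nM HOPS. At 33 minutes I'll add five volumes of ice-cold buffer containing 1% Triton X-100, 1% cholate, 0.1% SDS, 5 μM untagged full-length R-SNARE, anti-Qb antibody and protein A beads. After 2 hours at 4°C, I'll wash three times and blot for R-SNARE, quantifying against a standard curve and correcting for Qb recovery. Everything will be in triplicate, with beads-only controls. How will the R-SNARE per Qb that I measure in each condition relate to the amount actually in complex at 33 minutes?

Detergent stops fusion, but SNAREs can still assemble in the extract. Excess R-SNARE normally deals with this by occupying free Q-SNAREs, so that complexes formed after lysis contain competitor instead of liposomal R-SNARE. This works only if the blot can tell the two apart, and your untagged, full-length competitor will run in the same band.

After dilution, you will have roughly 5 nM each of Qb and liposomal R-SNARE, 0.7 μM Qa and 4 μM competitor. You are thus raising R-SNARE about 800-fold and allowing two hours for assembly. Cold and detergent may slow this, but every new complex on Qb will be counted.

Your measurement will therefore be an upper bound, and probably a substantial overestimate. The sample without HOPS has more free Qb available, so it stands to gain most, shrinking the apparent HOPS effect. Beads-only controls and the recovery correction cannot remove this signal.

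Use a competitor that migrates separately, such as GST-tagged R-SNARE, and quantify only the native-size band. Also combine separately solubilized liposomes and Qa in the stop buffer to measure the remaining background.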